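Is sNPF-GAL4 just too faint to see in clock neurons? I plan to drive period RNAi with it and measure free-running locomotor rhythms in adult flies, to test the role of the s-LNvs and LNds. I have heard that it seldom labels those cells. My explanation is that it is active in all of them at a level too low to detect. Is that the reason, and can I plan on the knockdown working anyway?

That is possible, but nobody has shown it. Labeling really is rare with at least one line, yet the driver might equally be off in most of those cells and fire up sporadically. An unlabeled neuron may or may not have useful knockdown, and many other neurons receive the RNAi.

Cross your stock to 40xUAS-mCD8::GFP. In about five brains of your experimental sex, score GFP in clock cells identified by PDF and Timeless at zeitgeber time 20. If hardly any are labeled, validate another driver, and require independent evidence before assigning a rhythm change to these neurons.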